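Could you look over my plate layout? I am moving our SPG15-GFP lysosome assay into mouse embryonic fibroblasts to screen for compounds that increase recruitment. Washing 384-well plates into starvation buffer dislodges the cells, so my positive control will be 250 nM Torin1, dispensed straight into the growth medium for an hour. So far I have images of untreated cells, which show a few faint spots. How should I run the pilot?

Your positive control leaves mTORC1 sitting on lysosomes, whereas the starvation it replaces releases it. In HeLa cells, an hour of Torin1 or rapamycin drives SPG15 below its fed baseline, opposite to starvation. The trapped kinase may crowd it out, although that mechanism is unproven. Your intended maximum could therefore land near the assay's minimum.

Mouse fibroblasts may differ, so settle the direction on coverslips first.

1. Compare an hour of vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin. Include 100 nM wortmannin to mark the floor, as recruitment requires PI3P.
2. Boost those faint spots with anti-GFP, and co-stain LAMP1 and mTOR. Look for diffuse mTOR after starvation and punctate mTOR after either mTOR inhibitor.
3. Apply a common threshold, count spots in every cell including empty ones, and divide treated means by the vehicle mean for that replicate.

If the pattern holds, make Torin1 a control for loss and use gently exchanged starvation buffer for gain. Expect mTOR inhibitors in your library to score low too.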